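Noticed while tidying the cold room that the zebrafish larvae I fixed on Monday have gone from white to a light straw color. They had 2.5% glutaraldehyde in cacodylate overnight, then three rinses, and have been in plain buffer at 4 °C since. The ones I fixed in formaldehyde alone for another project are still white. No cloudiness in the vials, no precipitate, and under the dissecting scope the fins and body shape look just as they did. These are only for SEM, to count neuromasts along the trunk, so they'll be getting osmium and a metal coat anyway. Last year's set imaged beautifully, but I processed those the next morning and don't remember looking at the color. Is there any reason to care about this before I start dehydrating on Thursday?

No, carry on with Thursday's dehydration. Glutaraldehyde normally turns tissue straw yellow as it reacts with protein amines, and the color can deepen in storage even after rinsing. Formaldehyde doesn't form those colored products, which is why your other larvae are still white.

It won't affect the surface detail or your neuromast counts, and a few days in cold buffer is routine. Keep them at 4 °C and process them as you did last year. The osmium will darken them anyway.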